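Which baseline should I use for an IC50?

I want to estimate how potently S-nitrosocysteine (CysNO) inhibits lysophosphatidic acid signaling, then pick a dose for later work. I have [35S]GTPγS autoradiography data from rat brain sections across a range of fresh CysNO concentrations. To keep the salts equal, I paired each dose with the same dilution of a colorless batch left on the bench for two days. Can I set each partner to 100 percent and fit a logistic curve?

Those partners cannot be set to 100 percent until you know they are inactive. Two-day-old CysNO exposed to air and light can itself remove most receptor-stimulated binding in brain sections, even though the color has gone. Dividing by a suppressed response would shift your IC50, flatten the curve, or even turn inhibition into apparent enhancement. Little is known about the concentration dependence of this interference, so you cannot apply a correction factor.

Add untreated and pH-matched vehicle sections, and run the old batch's dilutions as a separate treatment series. Test adenosine A1 and muscarinic responses too. Losing all of them points to nonspecific interference and rules out that batch as a baseline.

Fit the fresh-donor curve to 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal), measuring basal binding at every dose. At your chosen dose, verify that 1 mM reduced glutathione during labeling restores the response and that a second fresh S-nitrosothiol also inhibits it. Those checks provide the evidence of specificity that the old batch cannot.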